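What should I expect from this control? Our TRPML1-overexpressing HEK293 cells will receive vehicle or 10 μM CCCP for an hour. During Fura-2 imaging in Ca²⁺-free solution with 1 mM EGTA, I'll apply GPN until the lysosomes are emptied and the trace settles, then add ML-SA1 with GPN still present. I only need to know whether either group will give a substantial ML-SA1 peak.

You are probing a channel after a treatment that makes it open more readily, and in that setting less stored Ca²⁺ needn't mean less release. On separate coverslips, CCCP shrinks the GPN response yet enlarges the ML-SA1 peak, even in overexpressing cells. The likely explanation is a tonically active TRPML1 whose improved opening outweighs partial depletion.

However, that compensation needs some Ca²⁺ left to release. Your treated channels may well be sensitized, but you empty the lysosomes before challenging them, and the bath offers no replacement. Raising open probability accomplishes almost nothing when the driving force is gone. Expect little or no ML-SA1 peak in either group. Run the sequence as written, and score each trace against the settled baseline just before the agonist.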